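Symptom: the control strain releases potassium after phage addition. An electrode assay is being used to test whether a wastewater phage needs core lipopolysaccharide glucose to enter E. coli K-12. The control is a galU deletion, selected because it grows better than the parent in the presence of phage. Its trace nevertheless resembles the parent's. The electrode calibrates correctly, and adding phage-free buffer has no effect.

Do not conclude yet that glucose is unnecessary. GalU supplies UDP-glucose, and its deletion may leave enough glucosylated receptor for strong efflux. This explanation needs checking for your phage.

Run ΔwaaG, which lacks the first glucosyltransferase, and ΔwaaF, which is blocked earlier, beside ΔgalU and the parent at your working dose and duration. Adopt a control only if it matches its untreated trace in at least three independent runs, because growth can misrank strains either way. If both transferase deletions stay flat, examine the ΔgalU lipopolysaccharide for residual glucose.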